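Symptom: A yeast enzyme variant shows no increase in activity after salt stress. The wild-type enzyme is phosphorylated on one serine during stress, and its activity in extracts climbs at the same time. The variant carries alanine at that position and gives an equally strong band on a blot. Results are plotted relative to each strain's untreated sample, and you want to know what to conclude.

Crediting phosphorylation now could mistake a dead enzyme for an unresponsive one. In mammalian phospholipase D1, alanine at Ser-505 reportedly destroys resting activity while glutamine spares it. That precedent covers just one site, so test both replacements in yours.

Assay unstressed mutant (M), wild-type (W) and empty-vector (V) strains, matching construct expression. Calculate (M − V)/(W − V), and repeat the stress with a variant scoring near one within replicate scatter. If neither qualifies, these variants cannot settle the question, and resting activity might itself require the phosphate.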